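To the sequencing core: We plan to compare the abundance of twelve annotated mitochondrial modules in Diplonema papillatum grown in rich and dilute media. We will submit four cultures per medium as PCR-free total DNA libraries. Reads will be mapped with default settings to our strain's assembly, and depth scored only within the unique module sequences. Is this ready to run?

Thanks for the outline. The usual concern would be ambiguous mapping to the repeats that these chromosomes share, but scoring only unique sequence deals with that.

I also considered your reliance on close matching to find everything that belongs to a module. When a target exists in an altered form, a strict detector undercounts it. With diplonemid transcripts, dense A-to-I and C-to-U editing near junctions makes aligners stop early, so a module loses its end and the remainder can be mistaken for a separate mini-module.

For that to happen, however, the reads must derive from RNA. Yours come from DNA and will be compared with DNA of the same strain, so neither side contains the edits.

Please go ahead with the default mapping. We will calculate mean depth for each module, normalise it to single-copy nuclear depth, and compare the media using cultures as replicates.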